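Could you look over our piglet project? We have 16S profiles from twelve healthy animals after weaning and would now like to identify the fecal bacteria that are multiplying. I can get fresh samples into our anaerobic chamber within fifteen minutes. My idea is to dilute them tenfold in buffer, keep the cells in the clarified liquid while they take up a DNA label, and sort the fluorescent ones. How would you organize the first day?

Spend that day choosing a medium, and leave the sorter unbooked. With mouse feces, the liquid you describe gives virtually no EdU-labeled cells, whereas replacing half with broth brings labeling close to that in pure broth. Poor support for replication is the likely explanation. Piglets may need a different proportion, so check directly.

Prepare your supernatant with 0, 25, 50, 75 and 100% reduced, hemin-supplemented brain heart infusion. Dilute washed cells 1:10 into each, in tubes with and without 20 µM EdU. Hold them anaerobically at 37°C for three hours. After fixation in 40% ethanol, click every tube with 5 µM far-red azide, wash and stain with SYBR Green.

Calculate the percentage of stained cells that are positive, less the matching no-EdU percentage. Adopt the lowest broth content that roughly matches pure broth, and use its measured fraction to plan the sort.

Later, sequence starting material, incubated material, positives and sheath fluid, judging enrichment against the incubated material. You will learn which taxa can replicate in that medium, which may differ from those replicating inside the piglet. Before interpreting a missing taxon, confirm that it can label.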